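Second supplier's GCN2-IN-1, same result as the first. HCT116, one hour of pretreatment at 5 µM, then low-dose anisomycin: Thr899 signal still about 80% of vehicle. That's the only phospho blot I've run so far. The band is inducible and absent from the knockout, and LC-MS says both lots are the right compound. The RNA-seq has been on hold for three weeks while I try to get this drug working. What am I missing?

The drug may be working, with Thr899 underreporting it. GCN2-IN-1 can block eIF2α phosphorylation at doses that leave autophosphorylation largely intact. This may not hold in every system, so blot your existing lysates for phospho-Ser51 and total eIF2α, alongside the anisomycin-treated knockout and a new drug-only sample. If the drug brings phospho-eIF2α down to knockout levels without raising it in unstressed cells, go ahead with the RNA-seq.

If it doesn't, titrate against phospho-eIF2α, since partial occupancy by ATP-competitive inhibitors can activate GCN2, while excess drug can itself cause stress. Try 1, 2.5, 5, 10 and 20 µM with and without anisomycin, keeping the drug present throughout and watching for precipitation and toxicity. Take the lowest dose that passes both checks, even if Thr899 stays strong. Include 1 to 5 µM GCN2iB, and switch if only that works.

If eIF2α is ambiguous, read ATF4 after four hours of leucine starvation, because anisomycin suppresses its translation. For the RNA-seq, include drug-treated knockout cells to expose off-target effects.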